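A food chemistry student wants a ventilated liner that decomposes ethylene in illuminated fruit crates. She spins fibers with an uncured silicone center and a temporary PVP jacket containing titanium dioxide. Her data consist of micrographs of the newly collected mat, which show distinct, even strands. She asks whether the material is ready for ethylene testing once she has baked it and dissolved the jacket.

Images of newly spun fibers show the shape held by the jacket, whether or not the silicone inside will ever stand alone.

Question 1: What might her images miss?

The strands may merge when the jacket dissolves. With ZnO in the jacket, normal-looking fibers can become a practically airtight sheet containing only about 1 wt% oxide. For titanium dioxide, this is an unconfirmed risk that she should test.

Question 2: Which preparation better protects ventilation?

She should add the oxide last. She spins without particles onto a 100 °C mesh, cures at that temperature for 24 hours, and washes three times with ethanol. Borrowing the ZnO recipe as a starting point, she immerses the mat in isopropanol containing 0.1–0.35 mg/mL oxide, totaling 4–14% of the mat's mass. Two hours at 365 nm and 5 mW/cm² precede rinsing and drying.

Question 3: What must come before ethylene testing?

She should compare airflow and fusion in washed mats from both routes with several oxide-free mats. Catalytic activity cannot establish ventilation, because sealed sheets can also be active.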